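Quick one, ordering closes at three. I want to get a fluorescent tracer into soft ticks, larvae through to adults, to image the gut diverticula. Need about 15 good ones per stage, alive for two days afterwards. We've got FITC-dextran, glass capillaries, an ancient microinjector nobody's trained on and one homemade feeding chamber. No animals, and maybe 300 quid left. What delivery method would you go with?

I'd feed the FITC-dextran through stretched Parafilm in your chamber, since that fills the diverticula without wounding the ticks.

1. Order sterile bovine serum (haemoglobin masks fluorescein), a little heparinized bovine blood, and Parafilm, ATP and glucose if needed. Get frozen reptile-food mice or chicks too, if permitted, as larvae often take skin better than film.
2. Start with 1 mg/ml dextran, ideally 70 kDa, in serum with 1 mM ATP and 5 mM glucose. Add 10% blood if they're reluctant.
3. Offer it at 37°C in the dark for an hour, using about 30 hungry ticks per stage and 60 larvae. Give larvae the thinnest film you can, then skin if they refuse.
4. Rinse the fed ticks and keep them dark at about 26°C and 80% humidity. Feed a few without dye as autofluorescence controls.

Check your species before ordering. Ornithodoros moubata larvae don't feed, so you'd start at first nymphs, while many Argas and bat tick larvae feed for days and may be impractical on this setup.

O. tholozani larvae struggle with film, so immerse them instead, 14 to 32 days after hatching: five per tube in 100 µl of the blood plus dextran, overnight at 35°C. Wash three times in PBS and dry. Pilot a few, since blood or surface dye may obscure the gut.

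For adults and large nymphs that refuse, try a filled capillary over the mouthparts, though uptake will be small. Skip the injector, as you'd mostly label the body cavity.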